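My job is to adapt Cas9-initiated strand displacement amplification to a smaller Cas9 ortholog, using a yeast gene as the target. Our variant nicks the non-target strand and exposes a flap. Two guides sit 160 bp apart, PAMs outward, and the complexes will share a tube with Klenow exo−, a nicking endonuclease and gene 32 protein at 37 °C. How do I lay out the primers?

This scheme asks a polymerase to finish its copy where another enzyme has been working. Some enzymes cling to DNA long after cutting, and can cut short a passing copy. Any primer aimed at the end of that copy loses part of its foothold.

The standard H840A nickase apparently lingers in this way. First-round strands stop at its border, leaving the second primer attached only by the bases that project inward past the flap, with gene 32 protein working against them. I don't know whether our ortholog lets go more readily. If it doesn't, short primers would give little product, and I could reject a perfectly active nickase.

I'll start from the standard enzyme's rule: the 3′ overhang beyond the R-loop needs a predicted Tm above 50 °C in isolation, while the flap segment's Tm hardly matters. Since that number is empirical, I'll keep the nicking-site tail and flap segment fixed and order pairs with overhangs of 4, 12, 18 and 25 bases, making sure that the longest clears it. Each pair will run for 90 minutes with and without Cas9. If our enzyme also blocks Klenow, only the longer pairs should give strong, Cas9-dependent product, and I'll choose among those.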